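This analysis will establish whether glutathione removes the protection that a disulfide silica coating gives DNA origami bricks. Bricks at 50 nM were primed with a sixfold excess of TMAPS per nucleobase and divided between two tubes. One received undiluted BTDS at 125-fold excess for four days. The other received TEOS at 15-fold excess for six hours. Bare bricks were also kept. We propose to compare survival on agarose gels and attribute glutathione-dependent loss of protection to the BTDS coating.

Each tube received a single coating precursor after priming. A recipe becomes misleading when TEOS and BTDS react together, because even a minor share of TEOS can leave a shell that glutathione does not dissolve, probably by forming its network first. The BTDS bricks never met TEOS, so that competition cannot have occurred. We will treat their coating as BTDS-derived and make the comparison as proposed.

1. We will divide each preparation into matched portions and incubate them for three hours with or without fresh 10 mM glutathione.
2. All portions will be washed and placed in magnesium-free Tris-acetate-EDTA for at least three hours. Unchallenged material will be retained as a reference.
3. We will load equal amounts on a gel and compare each lane with its own reference. Electron microscopy will resolve ambiguous lanes, including those with material held in the wells.
4. We will read the controls first. Bare bricks must fall apart, and TEOS bricks must survive with or without glutathione.
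5. We will then assess protection. Unreduced BTDS bricks must remain intact. Otherwise, we will repeat the coating with more precursor and more time before interpreting degradation.
6. Finally, we will assess the reduced BTDS bricks. If they fall apart while their unreduced partners survive, we will conclude that glutathione removes the coating's protection. If they survive, we will report that it did not do so under these conditions.

The conclusion will concern protection alone, since silica can remain on a structure that it no longer stabilizes. Outcomes with these coatings differ among laboratories, so anyone applying this plan should verify steps 5 and 6 on their own batch. No reformulation or correction for mixed composition is needed before the analysis begins.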